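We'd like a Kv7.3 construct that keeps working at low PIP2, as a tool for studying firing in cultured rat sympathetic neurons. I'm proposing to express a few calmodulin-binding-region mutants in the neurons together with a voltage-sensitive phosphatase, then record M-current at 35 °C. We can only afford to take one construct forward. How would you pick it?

Most people would pick whichever current lasts longest during depletion. That could select the opposite of what you want. In CHO cells at room temperature, channels containing Kv7.2 A337T or A337G outlast wild type, yet have an increased need for PIP2.

First compare unscaled M-current density for every candidate and wild type, with and without PIP5K to increase PIP2 production. Use +40 mV, isolating the Kv7 component with XE991, and verify the enzyme on wild-type Kv7.2/Kv7.3. Separately, measure loss during 10 seconds at +100 mV and return during 30 seconds at −20 mV, if your neurons tolerate it.

Is this certain to sort your candidates? No. It exposes the higher requirement of those Kv7.2 mixtures, but is unproven for Kv7.3 mutants, neurons or warm recordings. Partial rescue is also ambiguous and calls for trafficking and conduction tests.

Set aside any slow candidate that starts low and catches up, recording it as needing more PIP2 and responding slowly, with affinity undetermined. Advance one with slow decay, normal baseline and little PIP5K gain, and confirm it with PIP2 analogues on excised patches.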